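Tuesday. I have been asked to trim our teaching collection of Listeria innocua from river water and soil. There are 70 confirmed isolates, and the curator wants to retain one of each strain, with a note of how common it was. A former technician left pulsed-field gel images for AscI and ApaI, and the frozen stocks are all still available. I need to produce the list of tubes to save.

My instinct is to shortlist isolates with two readable fingerprints, but ApaI can fail throughout an L. innocua clone. I could throw away every tube of our commonest strain. I don't know whether river isolates behave this way, so I'll group everything by AscI and see whether failures follow particular groups.

I'll retry failures once using fresh plugs and a known ApaI-cutting control. If the control works and only AscI digests the plug, "ApaI non-typeable" becomes part of that pulsotype. Those isolates stay counted, and I'll sequence representatives before treating them as duplicates.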